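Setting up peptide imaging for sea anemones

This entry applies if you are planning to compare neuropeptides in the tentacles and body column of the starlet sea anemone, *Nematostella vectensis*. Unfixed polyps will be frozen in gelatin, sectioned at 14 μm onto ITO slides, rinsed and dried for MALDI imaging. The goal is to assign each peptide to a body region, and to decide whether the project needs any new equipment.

A hurried map could present a gap opened during drying as an anatomical boundary. Rinsed, unfixed planarian sections crack under nitrogen or in a desiccator, and supercritical CO₂ drying minimizes this, going by appearance only. Whether any of that carries over to anemones on ITO is unknown.

1. Rinse adjacent sections from a few polyps, so that treatments meet similar anatomy.
2. Dry them conventionally, with and without a longer isopropanol soak, since a simple treatment may suffice.
3. Photograph them before and after to reveal new cracks, then image the peptides.
4. Only if both sets crack, borrow a supercritical dryer. Exchange isopropanol for liquid CO₂, hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi and vent. Compare cracks and ion images again.

Why would supercritical drying help? The cause is unsettled. It may spare tissue the capillary forces of evaporation, or the additional time in solvent may stiffen it.

Keep whichever conventional treatment gives intact tissue and good images. Buy a dryer only if both fail and it reduces cracking with peptide signal and localization preserved.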